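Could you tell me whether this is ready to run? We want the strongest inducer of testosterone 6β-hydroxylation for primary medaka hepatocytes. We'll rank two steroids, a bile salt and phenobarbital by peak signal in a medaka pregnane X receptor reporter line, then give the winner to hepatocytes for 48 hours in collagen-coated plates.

You would be eliminating candidates in cells other than those they must work in. The size of a response depends on the host cell as well as the receptor, so rankings needn't survive the move. Here a steroid or bile salt could win and then disappoint, possibly because hepatocytes metabolise it, after you have discarded something better.

In zebrafish hepatocytes, the reporter roughly predicts effective concentrations but misorders maxima. Phenobarbital yields about double the activity of androstanol, the stronger reporter agonist, although fish lack its usual mediator, the constitutive androstane receptor. For medaka this is only a suspicion, so carry all four compounds into hepatocytes. Centre each dilution series on its half-maximal concentration in the reporter, extend phenobarbital to about 3 mM with a viability check, and choose by the enzyme plateaus.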